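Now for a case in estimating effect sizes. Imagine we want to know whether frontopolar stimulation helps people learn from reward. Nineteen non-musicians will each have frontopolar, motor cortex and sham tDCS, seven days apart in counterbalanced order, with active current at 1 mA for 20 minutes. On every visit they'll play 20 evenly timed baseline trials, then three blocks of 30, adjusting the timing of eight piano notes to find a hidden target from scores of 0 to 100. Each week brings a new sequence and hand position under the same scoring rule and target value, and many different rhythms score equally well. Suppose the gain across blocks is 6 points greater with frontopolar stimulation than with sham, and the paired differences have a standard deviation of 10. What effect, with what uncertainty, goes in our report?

I'm picturing myself as a participant. On the first visit I play evenly, then start stretching and shortening intervals, keeping whatever raises my score. A week later the direct effects of 20 minutes at 1 mA should be long gone, but my memory needn't be. The notes and hand position are new, yet the scoring rule is the same, so I might retry a rhythm that paid or simply search more efficiently.

Would I still be learning when measured? If I recalled a solution at once, I'd start high and have little left to gain. But I was never told the rule, I received only one number per attempt, and I'm a non-musician coping with new fingering. Having many equally good rhythms makes a solution easier to find without singling out one to memorise. I'd expect some head start, with room still to improve.

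Could that manufacture six points? Counterbalancing puts frontopolar and sham sessions about equally often early and late, so general practice mainly adds scatter, which is already in the standard deviation of 10. Nineteen people can't be divided perfectly among the orders, but one extra person with even a 10-point session effect shifts the mean by only about half a point. A serious bias would need substantial carry-over that depends on which stimulation came before, and nothing here points to that. I can use the paired comparison as it stands.

The standard error is 10 divided by the square root of 19, or 2.29 points. With 18 degrees of freedom, the 95% margin is 2.10 times that, or 4.8. I'd report that frontopolar stimulation increased the gain by 6.0 points relative to sham, with a 95% confidence interval of 1.2 to 10.8, t(18) = 2.62, unadjusted two-sided p of about 0.02, and a paired standardised effect of 0.60. That supports a benefit of imprecisely known size, while any claim of site specificity needs the motor cortex comparison.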